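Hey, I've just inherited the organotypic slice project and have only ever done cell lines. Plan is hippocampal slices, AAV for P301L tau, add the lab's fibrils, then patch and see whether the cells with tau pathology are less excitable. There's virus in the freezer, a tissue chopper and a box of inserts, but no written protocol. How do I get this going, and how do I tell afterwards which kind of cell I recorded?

Use the membrane interface method (Stoppini), and fill each recorded cell with biocytin so you can find it after staining. First get untreated slices surviving for three weeks, ideally with a patcher teaching you, and confirm your animal and biosafety approvals cover the work.

Dissect hippocampi from P6 to P8 pups in ice-cold, sterile HBSS with glucose. Chop at 350 µm and place three or four intact slices per insert, over 1 ml of medium in a six-well plate. A standard medium is 50% MEM, 25% heat-inactivated horse serum and 25% HBSS, with glutamine and about 6 g/l glucose. Keep them at 35°C in 5% CO2, tops exposed to air, and feed three times weekly. Healthy slices flatten and turn translucent, so discard opaque ones.

Check the virus's serotype, promoter, titre and fluorescent tag. Start with 1 µl per slice at around 10^12 vg/ml during the first few days, piloting dilutions. A week later, add roughly 1 µg of freshly sonicated fibrils, then stain at two, three and four weeks to choose a recording window. Include AAV alone, fibrils alone and reporter-only virus. Local injection is better if you need sparse expression.

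Patch CA1 pyramidal cells in current clamp using potassium gluconate internal with 0.2% biocytin. Measure resting potential, input resistance, rheobase and firing across current steps, with synaptic blockers present. Fill for 15 minutes and withdraw slowly so the soma stays behind. One or two cells per slice, plus a photograph, keeps identities unambiguous.

Fix in 4% PFA overnight, then permeabilise and stain with fluorescent streptavidin, human tau antibody and MC1 or the aggregate dye pFTAA. Score confocal stacks blind as untransduced, expressing without inclusions or inclusion-bearing, setting thresholds against AAV-only slices. A reporter shows only transduction, and overexpression alone can give strong, diffuse AT8, so rely on AT8 only if it separates seeded from AAV-only slices in your pilot. If inclusions are too rare to hit blind, try live labelling with pFTAA.

Compare neighbours within slices, and treat animals as your replicates. Expressing cells without inclusions may also be affected by seeding, which would shrink the difference you measure. This varies between systems, so check that they fire like expressing cells in AAV-only slices.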